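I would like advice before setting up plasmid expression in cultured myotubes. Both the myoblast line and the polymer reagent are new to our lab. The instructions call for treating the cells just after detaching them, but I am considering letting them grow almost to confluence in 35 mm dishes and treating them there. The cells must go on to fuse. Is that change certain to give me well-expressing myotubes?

No, it isn't certain with untried cells and an untried reagent, but it is the right starting point. In C2C12 myoblasts given the polymer GenJet, the recommended suspension procedure can leave rounded cells and only a few small myotubes with little expression. Treating attached cells gives much better expression there. The loss of differentiation rests on appearance alone and is unexplained, so your combination may behave differently. Still, the change costs almost nothing, and a failed differentiation costs a week.

Grow healthy cells to about 95% confluence and prepare complexes at your reagent's own ratio. If it is applied in place of the culture medium, aim for about 400 µL per dish, such as 200 µL of complexes added to 200 µL of serum-free DMEM already on the cells. Half that total can lower expression, probably through poor coverage. After the exposure, let the cells recover in growth medium, then differentiate them.

Run a few dishes this way, and check both fusion and expression on day 7 before committing to a large batch.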